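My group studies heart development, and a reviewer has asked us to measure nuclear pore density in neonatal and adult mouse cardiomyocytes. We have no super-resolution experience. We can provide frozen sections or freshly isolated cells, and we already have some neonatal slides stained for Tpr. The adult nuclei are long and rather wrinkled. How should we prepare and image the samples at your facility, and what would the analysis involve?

I'd use freshly isolated cells at both ages, stain for Tpr and measure pores per square micrometre by 3D SIM. Isolated cells give you intact nuclei near the coverslip, with less background than sections. Bring your neonatal slides to a pilot session to check the antibody, but prepare both ages afresh for the comparison.

1. Attach the cells to laminin-coated #1.5H coverslips, keeping time in culture short and similar. Aim for four or five animals per age, with neonates from different litters.
2. Fix in 2 to 4% formaldehyde for 10 minutes, permeabilise in 0.5% Triton X-100 for 10 minutes and block in 3% BSA. Relax the cells with BDM before fixing, since contraction deepens nuclear wrinkles.
3. Stain both ages together for Tpr overnight at 4°C, followed by a bright secondary such as Alexa Fluor 568. Include DAPI and a myocyte marker such as cardiac troponin T, because neonatal preparations contain many fibroblasts. Use a non-hardening mountant to avoid flattening the nuclei.
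4. Image 15 to 20 nuclei per animal, taking whole-nucleus stacks at about 125 nm steps. Try adults first, as their thickness makes them the harder sample.
5. Count spots in several flat patches of envelope facing the coverslip, using Fiji with coded filenames, and divide by patch area. Avoid folds, which hide extra membrane and inflate density, and check a few patches by hand.
6. Compare ages using animals as the replicates. Report nuclear size too, since density can fall without any loss of pores.

Tpr is a basket protein and may not mark every pore, so confirm any age difference on spare coverslips with a second pore antibody such as mAb414. Compare the adult to neonatal ratio for each antibody, since their absolute counts may differ.

If the adult nuclei have too few flat patches, add a lamin stain and count on a reconstructed 3D surface. If the pores are too crowded to separate, move to STED or expansion microscopy. Frozen sections of 5 to 10 µm are the fallback if isolation proves unreliable, with PCM1 to help identify myocyte nuclei. Allow roughly four to six weeks, including the pilot.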